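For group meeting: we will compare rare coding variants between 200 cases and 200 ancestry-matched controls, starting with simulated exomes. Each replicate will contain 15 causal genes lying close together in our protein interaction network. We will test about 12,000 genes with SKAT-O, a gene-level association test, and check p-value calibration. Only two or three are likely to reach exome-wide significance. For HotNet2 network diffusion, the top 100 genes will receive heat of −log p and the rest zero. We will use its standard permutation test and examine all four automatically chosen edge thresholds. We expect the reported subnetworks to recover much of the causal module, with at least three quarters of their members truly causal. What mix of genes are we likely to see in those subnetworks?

Ancestry matching and calibration checks address inflated association statistics, and the clustered causal genes give diffusion something to find. Calibrated tests still produce chance hits, however. Among 12,000 genes, about 100 null genes will have p below 0.008, and at least 85 of the 100 heated genes must be noncausal.

The logarithm does little to separate them. A gene just reaching exome-wide significance receives about 5.4 units of heat on a base-ten scale, while each selected null receives roughly 2 to 4. Most of the heat is therefore noise.

Could diffusion rescue causal genes that miss the list? HotNet2 reports strongly connected components, which require heat to flow both to and from each member. A gene with zero heat sends none, so it cannot join, however central it is to the module.

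Purity then depends on excluding the heated nulls. They should be more scattered than the causal genes, which helps. But the automatic thresholds are chosen so that randomised networks yield largest components of set sizes, typically 5, 10, 15 and 20. With only 100 eligible genes, the thresholds fall until chance hits link up. The permutation test assesses the number of components of a given size and does not validate their members. If six causal genes were recovered, just three passengers would break the three-quarters target.

I would expect a few strong causal genes, perhaps with some moderately associated neighbours, mixed with noncausal genes that had small p-values by chance, alongside wholly noncausal subnetworks. The strictest threshold may isolate a small, cleaner core, but noncausal genes will probably dominate the looser ones. I would drop the three-quarters expectation and run the simulation as a measurement of that contamination, reporting precision and recall at each threshold against the SKAT-O ranking alone.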